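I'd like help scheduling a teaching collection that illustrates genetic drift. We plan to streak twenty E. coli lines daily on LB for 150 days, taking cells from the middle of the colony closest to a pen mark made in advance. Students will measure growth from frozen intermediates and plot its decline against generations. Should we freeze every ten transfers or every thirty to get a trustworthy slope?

The slope depends first on a step that you will repeat 150 times: retaining one zone of the material and discarding the others. If the zones differ in what you later measure, the retained one gives a distorted account. People isolating cargo-carrying vesicles from infected leaves can lose most of their signal by discarding a slower centrifuge pellet, probably because the cargo sits in larger compartments.

Your discarded zone is the colony's growing border, which is thought to favor quick division, whereas the depleted middle favors withstanding stress. Lines continually taken from the middle do end up slower and more stress-tolerant than lines from the border. At either freezing interval, your students would see too steep a decline and attribute to drift something partly caused by selection.

The place you take cells from is doing that selecting, so change it before setting the calendar. Keep your pen mark, but gather the complete colony at 24 hours into 1 mL of phosphate-buffered saline. Vortex until no lumps remain and streak straight from a suitable dilution. Freezing every thirty transfers then gives six points, counting the ancestor, which is reasonable for a class. On those days, also count viable cells per colony, N, from the suspension, so that students can use log₂N generations per transfer.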